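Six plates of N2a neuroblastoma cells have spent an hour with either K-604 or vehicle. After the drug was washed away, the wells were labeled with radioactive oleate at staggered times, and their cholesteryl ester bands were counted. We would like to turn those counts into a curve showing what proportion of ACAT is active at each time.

Write the rate per milligram as v = E × f(C), where E is active enzyme and C is nearby cholesterol. Then:

v(treated)/v(vehicle) = [E(treated)/E(vehicle)] × [f(C treated)/f(C vehicle)].

Inhibition quickly raises C, so the last factor exceeds one and these counts overstate recovery. Saturating both samples makes that factor one. Therefore, transfer CHAPS lysates from each time into taurocholate–phosphatidylcholine micelles with 1.8 mM cholesterol, and measure esterification of labeled oleoyl-CoA. The rate ratio now estimates the active proportion, provided inhibition survives preparation. For K-604 it does, as never-washed controls should show.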